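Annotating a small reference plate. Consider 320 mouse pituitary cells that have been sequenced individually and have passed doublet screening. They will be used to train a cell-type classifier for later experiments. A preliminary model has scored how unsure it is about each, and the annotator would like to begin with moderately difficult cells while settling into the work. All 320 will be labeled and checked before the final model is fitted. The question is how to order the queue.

The annotator's preferred order is fine. Favoring moderate uncertainty causes trouble when it decides which cells enter a limited training set. There, a band around the 75th percentile tends to do worse than random choice, and one should remove artifacts separately and label the most uncertain cells. On this plate, however, every cell receives a label before fitting. The hardest cases are included whatever their place in the queue, and every ordering yields the same training cells. Work through the plate as convenient, check the labels, and fit the model as usual.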